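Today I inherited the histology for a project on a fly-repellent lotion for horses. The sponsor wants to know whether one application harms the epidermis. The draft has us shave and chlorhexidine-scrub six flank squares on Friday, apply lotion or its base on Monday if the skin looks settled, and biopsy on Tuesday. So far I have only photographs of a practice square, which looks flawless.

I should replace Friday's shave and scrub with gentle clipping, and delay any shaving until just before the punch. The photographs cannot reassure me. Four days after that preparation, horse skin may still carry microscopic ulcers and perivascular inflammation. No needle is required for this, so our lotion squares are vulnerable too. If the base-only squares have already lost epidermis, an irritant lotion could look no worse.

Late shaving makes sense because inflammation has little time to develop, but it has not been validated. I also have no dependable healing time. I will therefore take pilot biopsies after both preparations, on our actual schedule, alongside untouched skin.

For the main work, every test square gets the same handling and anaesthetic. I want a prepared square with nothing applied, an untouched sample, and some horses receiving only base. A blinded reader will grade the epidermis and both dermal layers individually. Only ulceration beyond the prepared controls counts against the lotion. If those controls are ulcerated and the lotion matches them, I must tell the sponsor that epidermal safety remains undetermined.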